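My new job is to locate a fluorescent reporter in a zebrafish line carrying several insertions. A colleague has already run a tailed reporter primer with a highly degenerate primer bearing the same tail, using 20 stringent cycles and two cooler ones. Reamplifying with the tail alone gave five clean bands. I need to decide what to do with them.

These are probably junctions, so I will clone them without nesting. It is tempting to blame such bands on the genome's countless degenerate-primer sites, but background requires two rare priming events within those two cool cycles. My linearly enriched reporter strands require just one.

The supporting evidence is from maize, so I will also run each primer separately, reamplify, and check that neither gives bands. If the degenerate primer does, my first adjustment is to use one cool cycle, since that is the stage where background gets started.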